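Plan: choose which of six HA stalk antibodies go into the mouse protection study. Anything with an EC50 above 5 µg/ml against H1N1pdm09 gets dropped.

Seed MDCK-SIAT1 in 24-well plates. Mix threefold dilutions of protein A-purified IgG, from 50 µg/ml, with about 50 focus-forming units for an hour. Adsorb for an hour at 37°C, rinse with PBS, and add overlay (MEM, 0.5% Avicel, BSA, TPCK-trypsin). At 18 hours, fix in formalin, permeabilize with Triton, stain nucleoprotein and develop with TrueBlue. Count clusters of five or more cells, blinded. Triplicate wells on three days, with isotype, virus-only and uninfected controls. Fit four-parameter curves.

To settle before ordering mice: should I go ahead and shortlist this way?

Picture one virion going through this assay. It spends an hour with antibody, attaches to a cell and enters an endosome. Stalk antibodies generally allow attachment, but those that stay bound can travel inside and block fusion, so we should detect that activity. Then we rinse and add an overlay without antibody. Any virion that escaped now produces progeny that spread unopposed for the rest of the 18 hours.

That matters because stalk antibodies can also act on newly made HA, hindering its cleavage, interfering with release and neutralizing progeny. In a treated mouse, antibody is present throughout those steps. Our assay removes those opportunities, so a useful antibody could show an EC50 above 5 µg/ml. The penalty may differ among the six, changing their ranking as well as their apparent potency. Isotype and virus-only controls would look perfectly normal.

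The mouse also supplies something the plate lacks. Antibody bound to infected cells recruits effector cells through Fc receptors, and this can account for much of stalk-mediated protection. Even an improved neutralization assay therefore cannot safely exclude a candidate by itself.

The remaining details worry me less. Protein A purification removes most serum inhibitors, SIAT1 cells suit this virus, and BSA with trypsin supports spread. Avicel keeps foci local, and roughly 50 per well should be countable. Requiring five cells per cluster is reasonable, and would let restricted spread register if antibody were present.

I would not shortlist this way, and I am fairly confident that it risks discarding a protective antibody. I would make two changes before ordering mice. First, include each antibody in the overlay at its matching concentration. Second, make the 5 µg/ml cutoff provisional, dropping a weak neutralizer only if it also performs poorly in a mouse Fc receptor activation assay on H1N1pdm09-infected cells.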